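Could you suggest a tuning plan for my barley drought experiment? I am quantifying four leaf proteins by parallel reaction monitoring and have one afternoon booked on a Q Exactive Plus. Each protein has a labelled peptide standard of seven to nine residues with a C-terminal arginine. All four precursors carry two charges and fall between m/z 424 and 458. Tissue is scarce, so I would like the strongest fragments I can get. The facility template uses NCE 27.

Spend your afternoon at the bottom of the energy scale. Switch to direct CE, run the minimum of 10, and climb in steps of 2 until each peptide's fragment area is plainly decreasing.

Expect most to favour 10 or 12. The template corresponds to roughly 21-22, which tends to overfragment short, doubly charged peptides ending in arginine, so bracketing it would probably miss their best setting altogether. Your first injection may well be the strongest. Accept that result, and describe it as a maximum at the instrument's lower limit.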